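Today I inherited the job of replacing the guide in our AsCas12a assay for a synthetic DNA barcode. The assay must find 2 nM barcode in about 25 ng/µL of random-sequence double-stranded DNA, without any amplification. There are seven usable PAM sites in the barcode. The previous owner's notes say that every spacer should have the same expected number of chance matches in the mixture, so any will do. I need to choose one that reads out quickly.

Equal chance matches do not make these guides equivalent. Cas12a stalls at sites with a PAM and a seed match, and the cost varies with the seed. I should expect anything from a mild delay to a severalfold one.

What I need first is the makeup of spacer positions one to eight, counted from the PAM end of the guide. I will tabulate purine, GC and uracil fractions. My favorites will have at least five or so purines and, after that, as little GC as possible, which means plenty of adenine. Pyrimidine-heavy seeds go last, with uracil-heavy ones at the very bottom, since those are generally hit hardest.

The evidence for this ordering is modest and good-looking seeds sometimes disappoint, so I will test my best three. Each gets triplicate wells with and without the random DNA, plus no-target wells to subtract. The time to half-plateau with background, divided by that without, will show robustness. I will keep whichever guide gets to half-plateau first with the random DNA present.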